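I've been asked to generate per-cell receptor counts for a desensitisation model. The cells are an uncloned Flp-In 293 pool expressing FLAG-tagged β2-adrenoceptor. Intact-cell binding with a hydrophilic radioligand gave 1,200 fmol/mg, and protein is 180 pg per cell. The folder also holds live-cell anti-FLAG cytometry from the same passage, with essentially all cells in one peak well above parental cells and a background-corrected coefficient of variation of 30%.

Binding supplies the mean, so I need grounds for choosing a shape. Flp-In integration and drug resistance wouldn't be enough, because with certain receptors a pool contains both negative and very bright cells. With only a Bmax, I would have to compare broad mixtures with the narrow case.

Here the cytometry settles it. There is one tight positive peak, from the passage used for binding. Live staining reports surface receptor, which is also what the hydrophilic ligand reaches. A single narrow distribution is appropriate, and I'll use one.

The mean is M = 0.602 × 1,200 × 180, or about 130,000 receptors per cell. For a lognormal with a coefficient of variation of 0.30, σ² = ln(1 + 0.30²) = 0.086, and μ = ln(130,000) − 0.043 = 11.73. I'll draw normal values with mean 11.73 and standard deviation 0.294, exponentiate them and round to whole receptors.

Once I've confirmed that the draws average about 130,000 and match the measured peak's width and upper tail, they can go straight into the desensitisation model.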